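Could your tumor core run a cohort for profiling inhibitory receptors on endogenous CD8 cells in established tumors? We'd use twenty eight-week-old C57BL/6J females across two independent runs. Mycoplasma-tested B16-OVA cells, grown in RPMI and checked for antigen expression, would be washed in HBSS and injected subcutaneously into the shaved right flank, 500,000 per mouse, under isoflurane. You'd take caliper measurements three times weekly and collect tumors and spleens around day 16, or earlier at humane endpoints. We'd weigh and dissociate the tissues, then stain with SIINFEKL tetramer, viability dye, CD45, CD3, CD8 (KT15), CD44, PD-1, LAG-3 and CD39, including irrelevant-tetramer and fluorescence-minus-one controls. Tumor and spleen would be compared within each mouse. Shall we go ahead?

The first comparison I'd make is between tumor growth and the time the response needs. Half a million B16-OVA cells should give palpable tumors in roughly a week, and perhaps several hundred to a thousand cubic millimeters by day 16. Priming takes about a week, leaving another week of antigen exposure for inhibitory receptors to accumulate. With volume doubling roughly every two to three days, a few tumors could reach their limit early, but your measurements and humane endpoints allow for that.

Cell numbers also look adequate. As a rough estimate, a half-gram tumor might yield tens of thousands of CD8 cells, and if a few percent bind tetramer, you would have hundreds to a few thousand to profile. The splenic frequency may be only a few tenths of a percent, but among several million CD8 cells that still means thousands of targets. The irrelevant tetramer will show how far they stand above background.

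Antigen loss could weaken the response in some tumors, although you are checking expression beforehand and applying no therapy that would intensify selection over this short period. Some CD8 antibodies distort tetramer binding, but KT15 is well suited to this combination. Dead cells and melanin-rich debris could obscure dim signals such as LAG-3, which your viability dye, CD45 gate and fluorescence-minus-one controls address. Finally, CD39 and PD-1 can reflect activation as well as exhaustion, but that does not undermine a descriptive comparison of tumor and spleen within each mouse.

I'm fairly confident that none of these risks warrants changing the design. The dose, timing and likely cell yields suit the question, so please go ahead as planned.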